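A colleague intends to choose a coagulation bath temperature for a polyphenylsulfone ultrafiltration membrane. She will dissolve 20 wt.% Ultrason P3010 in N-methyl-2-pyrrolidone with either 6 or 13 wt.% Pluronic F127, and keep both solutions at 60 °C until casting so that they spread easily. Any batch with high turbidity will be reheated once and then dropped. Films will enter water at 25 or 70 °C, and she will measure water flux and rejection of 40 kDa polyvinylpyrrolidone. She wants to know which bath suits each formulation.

Flux and rejection values come from a film whose pores form as the casting solution separates in the bath, so they depend on the state of that solution beforehand. The 6 wt.% batch will be a single phase after ordinary dissolution and cooling. The 13 wt.% batch will already be two-phase, and will stay so up to about 200 °C, because these mixtures demix on heating. Her plan would discard it and lose half the comparison, although chilling makes it castable.

She should revise the preparation as follows.

1. Dissolve both batches at 120 °C for 5 hours at 800 rpm, degas at 60 °C for 12 hours, and cool to room temperature. No heating of the solutions should follow.
2. Seal the cloudy 13 wt.% batch and take it to about −16 °C, with overnight as a starting estimate. The other batch can skip this.
3. Allow it to regain 20–25 °C by itself, still sealed against condensation. If it is hazy, try chilling for longer.
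4. Verify clarity and cast both solutions at room temperature. The chilled one should be used promptly for both baths, as it may not stay clear.

She can then compare the baths within each formulation. At 6 wt.%, the hotter bath should lower flux. At 13 wt.%, it tends to raise flux, by anywhere from nothing to almost twofold, at a cost of roughly 5–10 percentage points of rejection. Heat-driven demixing in the bath might account for that reversal, but her formulations also differ in viscosity, total polymer content and chilling, so her results could not isolate the cause. Nor should she credit the chill with making a better membrane.

I recommend going ahead once the 60 °C hold and the reheating rule have been replaced by the cold step and prompt casting at room temperature.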